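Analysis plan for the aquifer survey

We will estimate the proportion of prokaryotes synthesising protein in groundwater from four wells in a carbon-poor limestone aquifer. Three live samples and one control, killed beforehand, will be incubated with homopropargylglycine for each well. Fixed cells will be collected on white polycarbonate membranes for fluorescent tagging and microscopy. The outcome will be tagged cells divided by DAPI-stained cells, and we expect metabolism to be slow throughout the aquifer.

Detection will use a complete picolyl azide kit with copper protectant. Standard azide yields about half as many positive cells in Southern Ocean seawater, and we will avoid risking a similar undercount in slow groundwater communities.

Each wedge will receive 300 µl of kit mixture with 10 µM Alexa Fluor 488 picolyl azide and CuSO4/protectant at 2:1 (2 mM copper), for 30 minutes in darkness at room temperature.

High background probably hides dim cells, so we will take two precautions established in aged seawater. We will omit embedding before the click, which doubles background there, and transfer cells to glass, which reduces it about threefold. Washed wedges will be dried cell-side down on slides coated with 3% gelatine and peeled away. We will assess recovery from counts before and after transfer and examine the peeled membranes.

All images will use a two-second exposure and cover at least 800 cells per replicate. Wells will be compared by their mean fraction above a threshold that leaves under 2% of killed cells positive.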